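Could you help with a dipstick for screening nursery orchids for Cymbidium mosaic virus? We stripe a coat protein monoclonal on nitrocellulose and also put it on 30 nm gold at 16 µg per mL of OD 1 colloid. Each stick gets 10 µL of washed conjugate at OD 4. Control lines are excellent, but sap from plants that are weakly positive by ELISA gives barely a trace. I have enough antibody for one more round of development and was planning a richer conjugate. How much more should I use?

You may need less. Your gold meets the virus first and binds throughout migration, so it can apparently cover the sites that the identical antibody on the membrane needs during its brief contact. More antibody per particle or more conjugate per stick can then weaken the line. Washing and a repetitive viral coat do not guarantee protection.

Spend your antibody on varying both amounts together.

1. Add increasing amounts of antibody to OD 1 gold and challenge with salt. The lowest amount that holds A540/A620 near its unaggregated value, about 3, is your minimum stabilizing loading.
2. Make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that amount. Check their spectra, since sparsely coated gold can aggregate.
3. Test every conjugate at OD 0.5, 1, 2, 4, 6 and 8, always using 10 µL. This is the step that matters most. Add loadings if needed to get above and below your present one. Nominal antibody per stick is loading × OD × volume, currently 16 × 4 × 0.010 = 0.64 µg.
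4. Run healthy sap, weakly positive sap and a clear positive at least in duplicate. Map line intensity and background across the grid.
5. Take the strongest stable condition that leaves healthy sap blank. If it sits on an edge, extend the grid. Afterward, try more capture antibody or another running buffer.

If the line fades as detector rises on the same sap, suspect covered capture sites. If diluting the sap strengthens it, suspect antigen excess or matrix interference.

The evidence for this masking is thin, and labs report mixed results. Some strips do best near OD 0.5, while others improve until background stops them around OD 4–6. Let your grid decide, then compare the old and new detection limits with replicated serial dilutions.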